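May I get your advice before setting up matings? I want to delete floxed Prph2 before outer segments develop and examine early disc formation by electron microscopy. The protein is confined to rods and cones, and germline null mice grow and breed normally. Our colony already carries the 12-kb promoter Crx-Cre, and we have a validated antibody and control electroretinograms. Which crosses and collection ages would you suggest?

Your protein is restricted to photoreceptors, and mice lacking it everywhere are otherwise healthy. That makes your existing driver a sound choice.

The 12-kb transgene causes trouble when the floxed gene is also essential in the pigment epithelium or brain, where this Cre is active too. Whorls and systemic illness can then be mistaken for consequences of photoreceptor deletion, which is why such projects call for the 219-kb BAC-Crx-Cre. Removing Prph2 from tissues that do not depend on it creates no such confusion, so you need not import another strain.

Go ahead and pair Cre-positive flox/+ animals with flox/flox partners. If the loci are unlinked, about a quarter of the offspring will be knockouts and another quarter will be Cre-negative flox/flox controls. Analyze Cre-positive heterozygotes separately, since disc structure is sensitive to Prph2 dosage.

Confirm loss of the protein on sections, and fix eyes for histology and electron microscopy on postnatal day 9. Add electroretinograms around day 15 and nuclear row counts around day 17. You can attribute the disc defects to photoreceptors in the ordinary way.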